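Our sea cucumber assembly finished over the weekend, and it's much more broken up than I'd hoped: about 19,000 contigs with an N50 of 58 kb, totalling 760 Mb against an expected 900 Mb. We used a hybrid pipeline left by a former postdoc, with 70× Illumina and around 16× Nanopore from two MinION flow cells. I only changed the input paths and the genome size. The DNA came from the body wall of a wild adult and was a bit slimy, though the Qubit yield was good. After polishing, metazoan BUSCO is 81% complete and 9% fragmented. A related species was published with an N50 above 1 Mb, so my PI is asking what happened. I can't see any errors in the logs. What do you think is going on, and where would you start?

My best bet is that you have much less useful long-read coverage than 16× suggests. Slimy body wall extracts often carry polysaccharides that hamper Nanopore sequencing, and Qubit says nothing about purity or length. The published genome probably had deeper, longer reads, so your result needn't mean anything crashed.

Start with NanoPlot, then map the reads to your draft. If the read N50 is below about 8 kb, or mapped reads over 10 kb give only a few-fold coverage, the data are limiting. Poor mapping also warrants a contamination check.

Next comes heterozygosity, which is often high in wild sea cucumbers. Run GenomeScope on the Illumina reads, which also checks your expected size. Above roughly 1.5%, collapse haplotypes with Redundans before the hybrid step, if your pipeline builds short-read contigs first. Purging afterwards removes duplicates but repairs few breaks.

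Third, the inherited settings may assume deeper coverage. Compare the bases entering and leaving each filter, and relax any long-read length or support cutoffs that discard much of your data. If the pipeline uses DBG2OLC and the genome is repeat-rich, try dropping short-read contigs under about 300 bp or well above single-copy depth, since they make poor anchors for overlaps. It may not help, so compare N50, size and BUSCO with an unfiltered run. If the reads look good, run MaSuRCA as an independent comparison.

If they're short, I'd tell your PI that reaching 1 Mb probably needs new sequencing. Extract from gonad or longitudinal muscle with CTAB, ideally from the same animal, deplete short fragments, and aim for 30–40× HiFi or 40–50× Nanopore.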